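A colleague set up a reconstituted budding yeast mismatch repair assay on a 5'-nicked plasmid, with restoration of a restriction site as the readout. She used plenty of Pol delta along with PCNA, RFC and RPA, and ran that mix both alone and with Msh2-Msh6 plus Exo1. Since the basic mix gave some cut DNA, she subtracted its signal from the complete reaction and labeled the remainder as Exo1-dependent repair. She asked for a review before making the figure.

The background in this assay changes when Msh2-Msh6 is added. Pol delta alone restores the site by displacing the nicked strand, but Msh2-Msh6 suppresses this through its PCNA interaction, without needing to bind the mispair. Her subtraction may therefore remove a signal that the complete reaction never contained, understating Exo1's contribution.

She should divide moles of Msh2-Msh6 by moles of PCNA trimer, then run the basic mix alone, with Msh2-Msh6, with Exo1, and with both. At a ratio near 1.3, yield should fall almost to zero with Msh2-Msh6 and recover once Exo1 joins it. Rad27 can also bring it back. The lane with Msh2-Msh6 but no nuclease is her proper baseline, and extra PCNA should restore its product if suppression is the cause.

She should also inspect band positions. Displacement leaves a flap that slows one fragment, whereas mature repair gives both expected sizes, so total cut DNA and mature product need separate columns. The ratio comes from yeast proteins on a CC mispair, and she should titrate it in her own reactions.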